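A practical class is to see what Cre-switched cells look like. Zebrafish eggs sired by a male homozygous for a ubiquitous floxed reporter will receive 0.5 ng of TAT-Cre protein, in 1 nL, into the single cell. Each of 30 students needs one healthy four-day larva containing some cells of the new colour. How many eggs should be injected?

Non-carriers would ordinarily inflate the number, but a homozygous father passes the reporter to every egg.

The calculation does rest on a modest, unrepeated dose of an enzyme. Such doses can run short, probably because protein, unlike mRNA, brings no means of making more. TAT-Cre needs about 1 ng to convert most larvae completely. At 0.5 ng only about a fifth are complete, and at 100 pg none visibly switch.

Incomplete conversion is therefore likely here, but it reduces the yield only if mosaics must be discarded. At 0.5 ng the remaining healthy larvae are mosaic, and these students need only some switched cells. Either kind of larva serves.

The usual allowance for health is thus sufficient. With about three quarters developing normally, 30 divided by 0.75 gives 40 eggs. Inject 50 for an ordinary margin, at 0.5 µg/µL as planned, and hand out healthy larvae on day four.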